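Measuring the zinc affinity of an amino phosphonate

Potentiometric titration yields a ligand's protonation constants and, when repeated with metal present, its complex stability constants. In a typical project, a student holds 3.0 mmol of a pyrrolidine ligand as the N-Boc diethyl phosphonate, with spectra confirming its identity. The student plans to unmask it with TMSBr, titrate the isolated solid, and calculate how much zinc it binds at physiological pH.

Reliable constants depend first on the deprotection. Ethyl bromide from the esters can alkylate the freed nitrogen at room temperature, and withholding base does not guarantee protective protonation. The resulting N-ethyl ligand also binds protons and zinc, so a plausible fit may describe a mixture.

Trap the ethyl bromide as it forms. Mix the precursor in dry acetonitrile under nitrogen with both triethylamine (9–12 mmol) and dry 3-mercaptopropyl silica (9–12 mmol of thiol). Base alone may promote the side reaction. Add roughly 24 mmol of TMSBr slowly at 0 °C, then continue at room temperature until LC-MS shows full cleavage. Filter, evaporate and hydrolyze for an hour in aqueous methanol, including washings of the silica in that solvent.

Remove triethylammonium thoroughly by ion exchange, since it both consumes titrant and mimics N-ethyl resonances. Titrate only when M+28 species and ethyl methylene signals near 3.2 ppm (amine) or 3.9 ppm (ester) are absent. Because the evidence comes from piperidines alone, establish these provisional conditions on a little of the pyrrolidine first.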